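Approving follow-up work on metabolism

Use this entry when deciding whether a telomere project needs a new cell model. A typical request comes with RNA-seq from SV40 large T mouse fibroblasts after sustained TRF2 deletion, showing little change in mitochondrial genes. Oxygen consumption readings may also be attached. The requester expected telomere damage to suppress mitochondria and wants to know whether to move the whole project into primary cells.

The case for moving often assumes that large T silenced p53 and thereby hid the effect. Test that assumption before committing animals or money.

1. Find out whether Trp53 is intact. If it is, expect induced targets and arrested growth, because inhibition that permits immortalization may fail under persistent uncapping.
2. Examine the existing data, as this largely decides the request. Test ranked genes for Hallmark p53 and senescence enrichment. Require support from targets such as Mdm2 and Gdf15, since Cdkn1a is not exclusive to p53.
3. If targets are flat, check TRF2 and RAP1 depletion and colony formation. Overgrowth by undeleted cells can conceal a response.
4. If targets are up, record that mitochondrial transcripts held steady despite p53 target induction. A silent pathway cannot then justify relocating the project.
5. Divide respiration per cell by citrate synthase activity per cell, because enlarged cells may simply contain more mitochondria.
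6. Approve a small confirmation in primary fibroblasts where feasible. Evidence is sparse, and large T could still dampen the response partially.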